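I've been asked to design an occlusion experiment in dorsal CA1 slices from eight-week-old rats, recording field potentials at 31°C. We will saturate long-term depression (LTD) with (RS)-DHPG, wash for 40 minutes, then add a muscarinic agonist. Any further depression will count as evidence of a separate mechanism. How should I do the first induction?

The inference rests on the first treatment leaving nothing over. A dose that saturates a receptor assay needn't exhaust a downstream response, and any remainder is available to a second treatment acting through the same machinery.

My reflex would be 100 µM, but in adult rat CA1 that gives only about half-maximal LTD, for no known reason. The dorsal EC50 is near 120 µM. The muscarinic agonist could simply finish the job, and I'd announce an independent pathway.

I'll start from 1 mM for ten minutes, using 3.7 mg in 20 mL of saline, pH checked. Separate slices at 3 mM should show no greater LTD if that is the plateau, and combined mGlu1 and mGlu5 antagonists should prevent the effect if it is selective. Since the largest single-application response may still leave room for more, I'll also test whether a second DHPG application adds anything before calling it saturated.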